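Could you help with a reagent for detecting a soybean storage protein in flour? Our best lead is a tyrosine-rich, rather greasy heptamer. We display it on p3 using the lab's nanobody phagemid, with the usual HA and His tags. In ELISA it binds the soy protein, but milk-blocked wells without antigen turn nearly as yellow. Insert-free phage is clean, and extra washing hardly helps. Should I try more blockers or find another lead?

Readings like these can arise when a short hydrophobic peptide sits on the roughly 25 residues of tags and spacers in an antibody vector. The combination may stick to blocked wells even though the peptide is selective. Your insert-free control clears only the vector by itself, and changing blockers leaves the suspect fusion intact.

First, move the same heptamer onto a minimal spacer. Use inverse PCR to take out the tags and any amber stop, leaving three alanines before p3. Resist adding a flexible linker. Detect with anti-phage antibody, which needs no tag.

Next, equalize virion concentrations and run dilutions of the old and new phage on soy-coated and milk-only wells. Include an insert-free version of each.

Keep the lead and the new vector if the blank drops while the soy signal holds. If the blank stays high, examine binding to plastic and milk ingredients. Extend the spacer only if soy binding is lost.

This remedy rests on little evidence and its mechanism is unknown, so your own comparison matters. Finally, check synthetic peptide on the surface your flour assay will use.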